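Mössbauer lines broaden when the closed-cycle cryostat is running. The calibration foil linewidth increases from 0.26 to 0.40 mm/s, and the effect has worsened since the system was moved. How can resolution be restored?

This is almost certainly cold head vibration moving the absorber relative to the source. Less than a micron at tens of hertz is enough. Since the move made it worse, my best bet is that something is bypassing the isolation.

First, record the foil spectrum while cold, then with the compressor briefly off, watching the temperature and exchange gas pressure. A return to 0.26 mm/s confirms that the cooler is responsible. Next, run the cooler with the foil mounted outside the cryostat, fixed to the drive support. Narrow lines mean the sample mount is shaking, while broad lines implicate the drive.

If the sample is shaking and you have exchange gas isolation, check that the shipping bolts are out and the cold head is centered in its well without touching. Its stand should be independent of the spectrometer table. The rubber bellows should be relaxed, so reset the height and gas pressure to the manual's values. Tighten the sample rod and holder, and clamp the foil firmly.

If the drive is shaking, look for helium hoses, pump lines or taut cables touching the table. Give the hoses wide loops, anchor them to a wall or heavy block, and put the compressor on isolation pads a few meters away. A springier floor may require moving the table near a structural wall. Watch the drive error signal on an oscilloscope as you work, since bursts at the cold head's 1 to 2 Hz stroke give immediate feedback. Steady mains hum suggests a ground loop instead, so power the spectrometer electronics from one outlet, separate from the compressor circuit.

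Aim for 0.28 mm/s or better on the inner iron lines. If you can't get there, brace the drive rigidly to the sample housing so they move together, and have the cold head serviced if it knocks. Meanwhile, gate out the noisy part of each cycle or borrow a bath cryostat for closely spaced doublets.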